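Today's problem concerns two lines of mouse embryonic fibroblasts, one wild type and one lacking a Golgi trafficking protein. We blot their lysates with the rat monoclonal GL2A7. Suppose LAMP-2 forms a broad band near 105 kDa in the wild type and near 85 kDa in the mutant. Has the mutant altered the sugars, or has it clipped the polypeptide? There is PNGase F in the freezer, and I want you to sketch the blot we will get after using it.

A western blot shows a protein only for as long as its epitope survives. Many of you have drawn two sharp bands near 45 kDa, and the protein may well be there. With GL2A7, though, you should draw two blank lanes.

Why would that be? Perhaps a glycan forms part of the epitope or holds it in shape. PNGase F also leaves aspartate where the glycosylated asparagine was. We don't know which explanation applies. The evidence is slim, and not every lab sees the same thing, so treat the blank as your starting prediction and check it at your own bench.

Your first and biggest decision is therefore the antibody. You need one validated on deglycosylated LAMP-2. Try one against the cytoplasmic tail, which has no sugars, and look up which isoform it sees.

Second, predict the size. Count the residues in the mature chain, multiply by 0.11 kDa, and allow a little for O-glycans, which stay on. You should land at roughly 40-50 kDa.

Third, give each digest a mock partner that goes through the same denaturation and incubation without enzyme.

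Fourth, probe those same reactions for LAMP-1 using C54H11, which still binds after digestion.

Now you can interpret a blank. A healthy mock and a strong, shifted LAMP-1 band suggest that GL2A7 has stopped recognising its target, and finding LAMP-2 with the tail antibody settles it. If the mock has vanished as well, suspect proteases or handling. Never take disappearance as proof that digestion finished.

So what about our mutant? If its band and the wild-type band meet after digestion, as seen with the new antibody, the difference was N-glycosylation.

And if you have only GL2A7? Try Endo H, which removes high-mannose and hybrid glycans while sparing complex ones. A bigger shift in the mutant suggests less Golgi processing, although the mature protein's core mass will remain unknown.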